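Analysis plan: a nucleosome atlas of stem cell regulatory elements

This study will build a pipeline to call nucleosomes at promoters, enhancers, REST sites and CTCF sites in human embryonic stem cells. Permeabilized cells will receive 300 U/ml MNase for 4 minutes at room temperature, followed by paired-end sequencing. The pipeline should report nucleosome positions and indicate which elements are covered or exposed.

Standard pipelines pass all 130–200 bp fragments to the caller, which risks labeling an unidentified particle as a nucleosome. REST and CTCF motifs can carry central fragments of about 122–137 bp. That range derives from averaged profiles of one iPSC line and its neural progenitors, so it needs confirming in our cells.

Before calling, we will plot fragment length against motif distance for each factor. Where a central cluster enters the standard window, flanking calls will use about 162–188 bp, omitting the 147 bp class. We will tune the limits to the plot and accept them when the arrays stand clear of the central peak. Central fragments will receive their own track. Gaps in the long-fragment track will not be annotated as exposed, since the filter could remove fragile nucleosomes.

Because findings on the central particle are inconsistent across laboratories, we will run H3 ChIP after light and heavier digestion, with factor ChIP on matched cultures. Digestion-sensitive H3 would suggest a fragile nucleosome, and factor without H3 would favor a footprint. Until then, these centers will be annotated as unassigned, and element classes without overlap will keep the standard window.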